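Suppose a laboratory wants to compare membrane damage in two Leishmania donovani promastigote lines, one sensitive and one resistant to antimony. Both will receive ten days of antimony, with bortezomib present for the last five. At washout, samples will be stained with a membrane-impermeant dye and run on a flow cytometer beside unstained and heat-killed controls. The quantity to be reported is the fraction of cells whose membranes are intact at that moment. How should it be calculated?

Divide the number of dye-negative cells by the total number of cells counted in the same sample. This follows from how the signal forms. An intact membrane keeps the dye out, while a breached one lets it in and makes the cell fluoresce. Once debris is gated out and the controls have set the threshold, each cell falls into one of two classes. With U unstained and S stained cells, the intact fraction is U/(U + S).

Trouble arises with this drug sequence when staining is used to forecast growth. An arrested sensitive line can score near its antimony-only control and mostly fail to regrow within three weeks, and a resistant line with hardly any viable cells can regrow. A question about recovery therefore needs washed cultures followed over time.

Here the quantity sought is membrane integrity at washout, which the dye measures directly. Whether a cell later divides does not enter the calculation. Run the stain as planned, and report U/(U + S) for each line, with its spread across independent cultures.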